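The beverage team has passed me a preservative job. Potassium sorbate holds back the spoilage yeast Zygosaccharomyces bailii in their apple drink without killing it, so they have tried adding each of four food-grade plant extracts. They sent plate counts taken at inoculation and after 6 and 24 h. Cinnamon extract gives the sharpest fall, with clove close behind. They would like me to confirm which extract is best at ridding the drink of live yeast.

What matters in a bottle is whether the count stays down. Sorbate mainly inhibits growth, and any yeast surviving the extract might slowly multiply. Cinnamon's head start tells me little about that.

I will set up replicate bottles at roughly 10⁵ CFU/ml, including plain drink, sorbate alone and each extract alone. Every day for at least three days, I will wash samples and spread them on preservative-free agar. Bottles that gave blank plates yesterday still get sampled. Plating 100 µl neat reaches 10 CFU/ml, while serial dilutions will cover any resurgence.

I will order the extracts by log₁₀(initial count/final count). Beside that goes log₁₀(final count/lowest count), which reveals recovery if it exceeds the variation between bottles. Extracts that finish below detection are level until larger plated volumes or lower doses separate them.

I am borrowing the three-day window from limited evidence on azole-treated Candida, and it may be too short here. I will keep counting through the intended storage period and revise the order if it changes before anyone claims a shelf life.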